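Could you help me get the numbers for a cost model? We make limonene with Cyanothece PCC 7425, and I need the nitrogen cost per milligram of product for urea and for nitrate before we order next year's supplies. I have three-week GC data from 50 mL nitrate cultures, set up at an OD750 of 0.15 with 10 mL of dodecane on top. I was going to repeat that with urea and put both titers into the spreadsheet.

Change one thing before you run it: let the urea cultures grow for about 72 hours before adding dodecane. This strain hardly notices the solvent on nitrate, but dilute urea cultures are inhibited by it. They probably make little limonene in those first days, while an early setback lowers production afterwards. Copying your nitrate schedule would make urea look more expensive than it need be.

1. Make nitrogen-free BG-11 containing 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. Wash the cells twice in nitrate-free medium and start them at an OD750 of 0.15 with 1 mM urea, at 30°C and about 19 µmol photons/m²/s.
3. Give three flasks their 10 mL of dodecane at 72 hours, give three theirs immediately, and leave three without. Once added, it stays on.
4. Supply 1 mM urea roughly every four days. Avoid single doses above 2 mM, which shorten healthy growth, and watch for yellowing after 7–10 days.
5. Run matching nitrate flasks, using 2 mM nitrate for each 1 mM urea.
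6. Divide growth under dodecane by solvent-free growth on the same medium. If the delayed cultures still fall well below one, try a longer wait or a heavier inoculum.
7. Calculate titer as (overlay concentration × remaining overlay volume + product removed in earlier samples) ÷ culture volume.

For the spreadsheet, take each medium's best titer and divide its nitrogen cost per litre, including all feeds, by that figure. Do not use yield per cell, which conceals lost growth.

For provisional budgeting, allow 0.6–1.0 mg/L on nitrate over two to three weeks and at most about half that on urea, even with the wait. Support for the exact timing is thin, so place the order once your own flasks have shown how much the delay gains.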